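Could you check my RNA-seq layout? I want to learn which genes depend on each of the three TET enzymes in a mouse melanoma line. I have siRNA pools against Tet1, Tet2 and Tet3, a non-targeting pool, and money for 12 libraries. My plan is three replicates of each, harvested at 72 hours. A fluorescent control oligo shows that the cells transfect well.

First establish that your cells express all three enzymes. Compare each with Tbp in untreated RNA-seq, treating less than about 1 part per million as suspect. Then run RT-qPCR and westerns on your stock beside a known expressing line, including a control without reverse transcriptase. Give any undetectable target's libraries to the remaining arms.

Cancer lines can lack widespread chromatin enzymes despite published phenotypes: human HepG2 has NSD1 mRNA at about 1% of TBP or less. An siRNA with nothing to silence still produces off-target changes, which you would mistake for regulated genes.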